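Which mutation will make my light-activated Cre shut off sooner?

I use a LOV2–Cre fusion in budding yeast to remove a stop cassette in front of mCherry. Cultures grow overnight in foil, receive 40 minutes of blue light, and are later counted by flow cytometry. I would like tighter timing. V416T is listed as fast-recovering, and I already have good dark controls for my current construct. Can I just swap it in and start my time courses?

Build several candidates, and screen each for dark activity before any time course. Recovery mutations often damage the switch itself, so expect a higher background than your old controls show. Because excision is permanent, even a weak leak accumulates all night.

Grow each candidate beside the parent, with and without light, for equal times at one temperature. Measure the ceiling with saturating illumination, since plasmid loss can keep it below 100%. Report the dark fraction separately from induction, which is (light − dark)/(ceiling − dark). Discard anything leaky or unresponsive.

Test the survivors with pulse periods of 10 and 60 seconds, lit for 10–50% of the time. A faster variant should trail the parent when gaps are long and catch up when they shorten, whereas a weakened enzyme should stay behind. A tenfold acceleration in isolated LOV2 may amount to only about twofold in your fusion.

The evidence comes mainly from one fusion and other labs' results are mixed, so let your own foil-wrapped cultures settle it.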